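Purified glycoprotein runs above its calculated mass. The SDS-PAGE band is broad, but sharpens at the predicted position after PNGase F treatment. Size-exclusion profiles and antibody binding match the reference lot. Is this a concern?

No, this is normal for a glycoprotein. The calculated mass counts only the polypeptide, while each N-linked glycan adds roughly 2 to 3 kDa and binds SDS poorly, slowing migration further. The band is broad because individual molecules carry different glycans.

Sharpening at the predicted position after PNGase F shows that N-linked glycans account for both the extra mass and the spread. With size exclusion and antibody binding also matching the reference lot, you can go ahead and use it.

For the lot record, keep an image of treated and untreated samples beside the reference, at about 1 to 2 µg per lane, and report both apparent masses. Label the PNGase F band near 35 kDa, if visible, so nobody mistakes it for a contaminant. When calculating molarity from A280, use the polypeptide mass with its matching extinction coefficient, since the gel estimate would make the molar concentration too low.

Glycan profiling is only worth adding if your application depends on particular glycoforms, as pharmacokinetic or lectin receptor studies can.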